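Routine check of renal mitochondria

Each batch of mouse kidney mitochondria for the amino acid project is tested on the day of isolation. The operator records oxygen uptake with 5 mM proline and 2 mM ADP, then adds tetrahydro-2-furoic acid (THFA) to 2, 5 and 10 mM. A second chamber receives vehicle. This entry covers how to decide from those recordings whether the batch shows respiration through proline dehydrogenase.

Read the titration at face value, and accept a dose-dependent fall as evidence of proline dehydrogenase activity. Kidney can give a false negative when the inhibitor is S-5-oxo, which at 10 mM restrains proline respiration in liver while leaving kidney practically unaffected. This check uses THFA, which inhibits in both, so the ordinary interpretation holds.

1. Take a stable slope before the first addition and after each dose. Injection transients do not represent respiration.
2. Subtract instrument background and divide by mitochondrial protein, so that batches can be compared.
3. Divide each THFA rate by the vehicle rate at the same time point. This allows for dilution and drift.
4. Confirm that both chambers received the same amount of proline. It competes with THFA, and a mismatch would distort the comparison.
5. Log the batch as positive if the ratio declines as THFA increases. Some respiration may remain, because a competitive inhibitor need not stop the enzyme completely.
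6. File the traces and proceed with the day's experiments. This routine check requires no second inhibitor.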